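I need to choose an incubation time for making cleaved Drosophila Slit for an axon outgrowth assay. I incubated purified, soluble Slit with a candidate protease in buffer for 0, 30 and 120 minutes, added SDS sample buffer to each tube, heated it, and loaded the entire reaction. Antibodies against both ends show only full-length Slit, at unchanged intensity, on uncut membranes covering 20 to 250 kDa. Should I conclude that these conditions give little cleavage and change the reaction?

Yes, that is the right reading.

A missing C-terminal band is ambiguous when tissue is extracted and part of the sample is discarded. In fly embryos, labs disagree for unknown reasons, seeing the fragment either near 80 kDa without collagenase or near 40 kDa mainly after digestion. With embryos, you would check both sizes, the N-terminal fragment, the medium and the pellet, and test for matrix retention yourself.

Your reaction contains purified proteins, and you loaded all of it. There is no matrix to hold a fragment and no discarded fraction, so proceed with ordinary enzyme troubleshooting.

1. Run a dilution series of your starting Slit to confirm that the signal is in the linear range. A saturated band could hide a modest loss of substrate.
2. Test the protease on a known substrate in the same buffer. If that fails, check its pH, cofactor and activation requirements, or replace the stock.
3. Once the enzyme is active, repeat the time course at several enzyme concentrations with the amount of Slit fixed. Include a tube without enzyme for the longest incubation.
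4. Stop and load the whole reactions as before, check transfer, and probe both ends. Look for discrete fragments that increase as full-length Slit declines.
5. Estimate the cleaved fraction as fragment / (fragment + full-length), using background-subtracted bands from one antibody in one lane. This requires comparable transfer and detection of the two forms.
6. Choose the shortest incubation that gives the conversion you need without further breakdown. If active enzyme still leaves Slit intact, try another candidate.

For the present experiment, record that no cleavage was detected within 120 minutes under these conditions. None of these time points is suitable for preparing your cleaved material.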